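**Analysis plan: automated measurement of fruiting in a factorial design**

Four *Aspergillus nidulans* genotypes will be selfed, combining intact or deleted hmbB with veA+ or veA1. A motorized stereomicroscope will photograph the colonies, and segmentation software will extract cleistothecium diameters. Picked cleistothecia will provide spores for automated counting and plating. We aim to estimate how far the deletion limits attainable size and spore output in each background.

All genotypes will be grown on 40–45 mL of complete medium per 9 cm dish, with free colony edges and unsealed lids, at 37 °C in darkness. In both backgrounds, the deletion strain makes a few normal-sized cleistothecia under these conditions. Taped or ordinary unsealed plates would understate its attainable diameter roughly twofold, however accurate the imaging, while the controls would appear healthy.

Scans will cover the entire colony perimeter, where the large mutant cleistothecia develop, as well as the centre. Unusually large objects will be inspected by eye and will not be discarded automatically as outliers. Normal-sized and miniature classes will be summarized separately for each plate.

We will sample at two and four weeks as a working choice, since the optimal age is uncertain. Mutant viability is expected to stay low regardless of size, so thousands of counted spores will be plated, with pooling as needed. Metadata will include agar volume, closure, age and position. Estimates of attainable size will use the large perimeter class, reported alongside its frequency.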